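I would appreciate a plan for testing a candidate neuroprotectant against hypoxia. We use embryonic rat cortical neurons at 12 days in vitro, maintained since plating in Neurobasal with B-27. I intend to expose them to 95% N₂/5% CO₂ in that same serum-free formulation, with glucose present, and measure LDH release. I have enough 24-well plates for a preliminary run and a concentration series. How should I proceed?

Run a time course in your usual medium, and choose an exposure that causes clear but incomplete injury above matched normoxic wells. Your serum-free design is appropriate.

Omitting serum becomes a concern with proliferating neuroblastoma cells normally grown in it. There, withdrawal can largely prevent hypoxic injury when glucose is available, apparently by cutting ATP spending on translation. Even that is known from just one line, and findings in other cells conflict, so anyone using a line should pilot both ways. Your neurons are postmitotic and remain in their customary supplemented medium. No serum stimulus is being withdrawn, and such cultures can be injured as they are.

Equilibrate the medium with the gas mixture, and add it with drug or vehicle immediately before exposure. Give normoxic controls an equivalent change, since handling can itself damage neurons.

Work out percent release as 100 × (sample − blank)/(maximum − blank), using cell-free medium and Triton-lysed sister wells. Then run the concentration series at your chosen duration, and repeat it in independent neuronal preparations.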